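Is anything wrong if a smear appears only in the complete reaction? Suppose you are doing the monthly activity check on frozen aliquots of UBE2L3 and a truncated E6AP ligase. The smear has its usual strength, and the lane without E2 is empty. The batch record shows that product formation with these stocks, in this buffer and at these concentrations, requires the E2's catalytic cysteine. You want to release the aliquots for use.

Leaving out an E2 takes away its chemistry, binding surface and contaminants together. An empty lane therefore cannot prove transfer by a new E2, particularly since a truncated HECT ligase can give a smear with a noncatalytic variant. Your batch record already settles that question, because this pair needs the E2's cysteine under the very conditions you are using. For a routine repeat, the ordinary omission control is sufficient, and no mutant lane is needed. Log the check as passed and release the aliquots.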